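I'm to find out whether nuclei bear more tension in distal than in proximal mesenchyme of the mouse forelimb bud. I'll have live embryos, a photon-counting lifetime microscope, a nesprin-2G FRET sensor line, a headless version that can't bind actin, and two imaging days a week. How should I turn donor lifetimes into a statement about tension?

The tempting zero is an altered protein that I'd be trusting to do nothing. If a reference moves the readout the same way as the thing under study, subtracting it removes real signal. Psychologists meet this when inducing feelings of detachment: their neutral nature video, watched alone in dim light, is mildly detaching too, so the induction looks weak.

Tension lengthens donor lifetime, so any lengthening from truncation would come off my answer. Headless controls usually read shorter than their sensors, but in mouse limb buds this one reads longer, as does truncated NEMP1, possibly through altered conformation. I'd calculate negative tension and might call it compression.

So I'll compare the full-length sensor between regions, with embryos as replicates. I'll compare its mean with the headless line's, and check that the headless protein localises properly and reads alike in both regions. I also need a donor-only construct, which should read longest but marks only zero FRET. To establish force dependence, I'll look for shortening under Rho-kinase inhibition against vehicle, and test both mean and variance under stretch.

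The fast decay component is probably autofluorescence. I'll estimate its lifetime from the whole field, fix that for each nucleus, and report only the slower component.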